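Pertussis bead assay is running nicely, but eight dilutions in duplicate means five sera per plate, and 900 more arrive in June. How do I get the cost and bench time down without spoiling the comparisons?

Stop titrating every serum. Run each at two dilutions in single wells, and read concentrations from a reference curve on every plate. An eight-point standard in duplicate, two blanks and three controls in duplicate leave room for 36 sera, so 900 samples take 25 plates instead of 180. Allow about 10% extra for repeats.

Choose the dilutions from your existing curves, with 1:200 and 1:4,000 as a reasonable starting pair. Before June, reanalyze 30 to 40 sera spanning your range using only those dilutions, then rerun them in the new layout. Look for parallelism with the standard and agreement within about 20% of the full-series concentrations, without bias at either end. Convert earlier results to the same units, ideally IU/mL through the WHO pertussis standard.

One dilution fits 72 sera per plate and is better if nearly all fall in range. Use three if you expect both very low and freshly boosted levels. Either way, repeat samples that are out of range or whose in-range dilutions disagree.

On some bead platforms, sera plateau at very different heights, so overlay your unscaled curves. If yours do, parallelism may fail, but one near-plateau dilution such as 1:100 may still rank sera semiquantitatively. Use log(antigen-bead signal / empty-bead signal), and check it against a quantitative ELISA and area under the curve, since EC50 discards height.

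To protect the comparisons, keep each person's samples on one plate and randomize study groups across plates. Couple one bead batch for the whole study, reserve one conjugate lot, and freeze single-use aliquots of standards and controls. Arranging sera in 96-well master plates beforehand lets you dilute by multichannel, which saves much of the remaining bench time.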